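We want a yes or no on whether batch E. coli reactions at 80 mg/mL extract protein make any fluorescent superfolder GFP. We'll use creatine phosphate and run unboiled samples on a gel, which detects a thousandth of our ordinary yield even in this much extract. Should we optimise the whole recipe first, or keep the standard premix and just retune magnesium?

Most people would worry about the extract's own fluorescence, but your gel separates that from the GFP band.

You are, however, taking a recipe tuned on a dilute mixture into a dense one. Optima can move when that happens, and output suffers. Here the vulnerable ingredient is the nucleoside triphosphates (NTPs). Concentrated extract needs more of them, and at the standard level you may get only a fifth of the ordinary yield.

To mislead you, that loss would have to hide the band. A fifth is still two hundred times your detection limit. Doubling the NTPs would probably brighten the band, but your answer would be the same.

Keep the standard premix and retune magnesium as usual. Run a no-DNA reaction and purified GFP in neighbouring lanes, and score the band as present or absent.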